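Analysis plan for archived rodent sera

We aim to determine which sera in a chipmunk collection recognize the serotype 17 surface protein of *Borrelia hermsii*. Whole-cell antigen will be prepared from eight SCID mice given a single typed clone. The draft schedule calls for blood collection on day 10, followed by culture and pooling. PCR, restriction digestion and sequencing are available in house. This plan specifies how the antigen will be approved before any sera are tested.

The conventional procedure would approve the pool if its sequence best matched serotype 17, but a mixed population can pass that test. Switching occurs without antibody pressure, and we expect detectable variants in most day-10 cultures. Multiplying the switching rate by the number of generations suggests a few percent at most, but that estimate is not a dependable guide to purity. We will therefore revise the schedule as follows.

1. We will retain typed inoculum DNA and define the acceptable variant fraction in advance.
2. We will bring the harvest forward, which is the most important change. A pilot will type successive samples from day 3 and identify the first day with sufficient yield and purity. Evidence that switching is undetectable on day 3 is slight and comes from immunocompetent mice. Timing may also differ with our strain, serotype and dose.
3. Cultures will remain separate and undergo minimal outgrowth. Their vmp expression-locus amplicons will be run with and without digestion alongside the reference. After excluding partial digestion, we will treat surplus bands, or fragment lengths totaling more than the amplicon, as signs of a mixture.
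4. All traces will be examined for overlapping peaks, and unclear products will be cloned and sequenced. The chance that n clones include a variant present at fraction f is 1 − (1 − f)^n. We will use about 60, giving 95 percent detection at a fraction of 0.05.
5. Cultures within the limit will be combined and checked by immunoblot. If too few remain, we will collect sooner, or reclone by limiting dilution and repeat the typing.

We will report the harvest day and typing outcome for every culture. Because the effect of minority variants on serology is uncertain, any conclusion requiring strict serotype specificity will be checked with recombinant Vmp.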